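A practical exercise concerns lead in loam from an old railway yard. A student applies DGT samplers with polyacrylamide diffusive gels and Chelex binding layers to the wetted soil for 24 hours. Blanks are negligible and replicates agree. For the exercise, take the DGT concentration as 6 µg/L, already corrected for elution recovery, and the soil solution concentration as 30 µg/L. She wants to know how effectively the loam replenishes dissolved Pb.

Question 1. When can a sampler exaggerate Pb resupply, and does that apply here?

Answer. The concern arises with a binding layer such as TK100, which releases protons and can apparently bring sorbed Pb into solution, especially in weakly buffered soil. Her binding layers are Chelex, the resin of choice for native Pb resupply. That source of acid is absent, so the ordinary interpretation applies.

Question 2. What is the resupply ratio?

Answer. Divide the DGT concentration by the soil solution concentration: R = cDGT/csolution = 6/30 = 0.20. Averaged over the deployment, the concentration at the sampler surface was about one fifth of that in the undisturbed soil solution. Recovery is already included, so no further adjustment is needed.

Question 3. What should she conclude?

Answer. The loam provides limited resupply. Solids that kept pace with uptake would hold R near 1, whereas here Pb became depleted beside the window. She can report 0.20 as her estimate for these deployment conditions, with no need for a second resin.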